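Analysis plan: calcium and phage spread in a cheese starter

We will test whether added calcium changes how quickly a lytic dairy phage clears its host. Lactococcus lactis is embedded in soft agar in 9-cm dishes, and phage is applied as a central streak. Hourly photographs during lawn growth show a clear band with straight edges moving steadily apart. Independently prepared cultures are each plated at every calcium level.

The host, L. lactis, is nonmotile, and this settles the choice of analysis. Steady widening can mislead when bacteria migrate by chemotaxis, because attractant spared in the lysed region guides the neighboring fronts back together. That situation calls for large plates and a model of attractant-driven movement. Our cells grow where the agar set around them, so we will use the existing dishes and a conventional rate estimate.

For each photograph, we will measure band width at five fixed positions away from the streak's ends, using one intensity threshold throughout, and average the readings. We will regress width on time for each plate, starting when the edges become distinct and stopping when the surrounding lawn's turbidity begins to level off. Half the slope is the speed of one clearing edge. Residual plots will be checked for curvature.

Each plate will contribute one speed. We will compare calcium levels in a linear model with culture as a blocking factor and report differences with 95% confidence intervals. Conclusions will apply to growing lawns.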